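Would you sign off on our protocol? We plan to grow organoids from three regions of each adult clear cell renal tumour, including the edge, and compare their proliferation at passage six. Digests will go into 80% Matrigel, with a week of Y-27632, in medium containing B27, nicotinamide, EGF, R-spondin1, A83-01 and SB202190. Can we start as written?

Your samples will begin with different proportions of non-target cells, and then spend months in a broadly supportive medium. Wherever supplements preferentially help such cells, serial passage magnifies their share. The edge cultures are probably most exposed here, so normal kidney overgrowth could masquerade as regional variation within the cancer.

Make one change before starting: take out R-spondin1 and A83-01. Normal kidney organoids benefit from each, but adult renal carcinomas grow without them. Leave EGF in, as most of these tumours require it. Neither finding is explained, and the driver mutations would suggest the opposite.

Verify the selection by withholding each factor from tumour and adjacent kidney in parallel, comparing two-week counts against your present recipe. Since the omissions may not eliminate normal cells, also track 3p loss and the VHL mutant fraction in every region up to passage six.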